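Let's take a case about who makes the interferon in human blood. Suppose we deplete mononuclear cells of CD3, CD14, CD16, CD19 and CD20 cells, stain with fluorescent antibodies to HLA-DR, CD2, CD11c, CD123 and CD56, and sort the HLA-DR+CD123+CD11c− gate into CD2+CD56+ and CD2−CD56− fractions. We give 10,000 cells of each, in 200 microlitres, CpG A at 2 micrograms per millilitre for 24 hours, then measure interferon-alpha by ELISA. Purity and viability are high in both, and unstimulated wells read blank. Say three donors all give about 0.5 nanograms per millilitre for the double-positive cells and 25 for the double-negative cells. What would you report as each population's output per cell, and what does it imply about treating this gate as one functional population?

The conversion from concentration to output is simple. In 0.2 mL, 0.5 ng/mL is 0.1 ng and 25 ng/mL is 5 ng, each from 10,000 cells. What needs weighing is whether preparation could have created this fiftyfold gap.

The depletion reagents, sorter, plastic, medium and CpG are shared by both fractions, as are the bound HLA-DR and CD123 antibodies. They could alter absolute output, but the strong double-negative response shows that they leave interferon production working. The antibodies to CD56 and CD2 are different, because they remain on only one fraction and could in principle signal. To explain the result, however, they would have to suppress output by 98% while sparing viability. Ligation of BDCA-2 can strongly inhibit plasmacytoid dendritic cells, but that reagent is absent, and ordinary soluble staining antibodies to CD56 or CD2 are not established as comparable inhibitors. Their fluorophores offer no likely route either. A modest effect is possible, but a fiftyfold one is implausible. The gate is also known to include AXL-positive, conventional-like dendritic cells that express CD2, can express CD56 and make little interferon-alpha, which explains the difference naturally.

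Sorting carryover matters more for the smaller number. Just 2% contamination by double-negative cells would supply the entire double-positive signal, and that is compatible with high purity. This could only mean that the true contrast is greater.

The values to report are about 10 fg per CD2+CD56+ cell and 500 fg (0.5 pg) per CD2−CD56− cell over 24 hours. These are averages per cell plated, since only some cells may secrete, and the lower figure may overstate intrinsic output. The gate should not be treated as one functional population: the double-negative fraction behaves as classical interferon-producing plasmacytoid cells, whereas the double-positive fraction makes little or no interferon-alpha in response to CpG A.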